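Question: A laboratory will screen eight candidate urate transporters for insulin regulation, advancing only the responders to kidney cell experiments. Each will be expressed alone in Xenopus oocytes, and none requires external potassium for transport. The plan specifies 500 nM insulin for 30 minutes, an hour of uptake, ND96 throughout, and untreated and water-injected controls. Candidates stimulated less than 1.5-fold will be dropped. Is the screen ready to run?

Model answer: The screen treats a negative as a property of the candidate, although the host provides every step between hormone and transporter. If the assay conditions keep that shared route quiet, many candidates fail together. Replication gives no warning, because each repeat has the same limitation.

Here all eight depend on the endogenous insulin receptor in a buffer containing 2 mM K⁺. Under those conditions both GLUT9 isoforms would miss the cutoff, though both can exceed it. Whether the new candidates behave likewise must be tested, but there is good reason to fear discarding true responders.

The plan therefore needs revision. Even this little K⁺ can suppress a severalfold insulin effect, probably by weakening signalling. After expression in ND96, rinse the oocytes into a version with NaCl substituted for KCl, and use it for treatment and uptake. Retain an ND96 arm, with separate controls for each medium. Include GLUT9a as a known responder, and verify that insulin raises phospho-Akt before accepting any negative.

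The selection rule must change as well. Withdrawing K⁺ can shift basal transport by different amounts, penalising a candidate with a high baseline and even reordering isoforms. Choose the shortlist using background-subtracted absolute gains together with fold changes, and state the buffer with the ranking.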